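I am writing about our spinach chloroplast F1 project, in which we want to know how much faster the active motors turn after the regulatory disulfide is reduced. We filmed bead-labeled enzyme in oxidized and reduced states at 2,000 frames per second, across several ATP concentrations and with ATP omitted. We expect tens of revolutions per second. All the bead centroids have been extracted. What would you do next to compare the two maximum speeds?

Most people would count turns on the obvious circles, but those can be a small, slow subset of the active enzymes. Either Vmax could come out low with nothing odd about its Km or residuals, and you cannot assume the errors cancel between states. Counting turns on blurred orbits fails too, as spurious passes through the center drop rotations.

I would let directional power identify the rotors and supply their rates. After discarding doublets and jumping tracks, take the power spectrum of x + iy and split it into forward F and reverse R. Subtracting them cancels nonrotational noise on average.

Evaluate sum(F − R)/sum(F + R) from 5% of your typical rate up to 1,000 Hz. Fit a Gaussian to F − R for the longest spinning stretch, and use its center as the rate. Begin by demanding scores of 0.15 overall and 0.2 while spinning, with at least 80% of the difference area under the Gaussian. Make sure this rejects virtually everything recorded without ATP.

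Finally, average by concentration and fit each state separately. If you later ask whether reduction changes dwell times, you will need clean angle traces for that.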